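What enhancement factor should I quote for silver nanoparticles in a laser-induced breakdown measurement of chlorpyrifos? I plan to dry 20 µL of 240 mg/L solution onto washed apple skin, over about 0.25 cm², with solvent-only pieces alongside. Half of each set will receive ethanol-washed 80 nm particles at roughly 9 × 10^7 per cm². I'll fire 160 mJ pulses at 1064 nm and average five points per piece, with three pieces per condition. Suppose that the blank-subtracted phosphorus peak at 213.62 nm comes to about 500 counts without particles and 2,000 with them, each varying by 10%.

I'll picture the chlorpyrifos from the moment the drop lands. There are 4.8 µg spread over 0.25 cm², or about 19 µg/cm². As the solvent leaves, the molecules deposit on the wax and some begin to dissolve into it. While waiting, they could evaporate or hydrolyse, but both processes are slow on a dry surface at room temperature, and I would roughly expect losses of a few percent over a session. Shallow penetration leaves them within reach of a 160 mJ pulse, and hydrolysis leaves the phosphorus there to be measured. To create a fourfold difference, the untreated pieces would have to lose three quarters of their phosphorus while the treated pieces kept theirs, which is implausible with similar waits.

Then the particles arrive. If they come in ethanol, the pesticide could briefly redissolve and move towards a drying edge. Nothing is rinsed away, however, so this mainly makes the deposit uneven. It would have to concentrate the residue about fourfold at the sampled points to explain the result. With points spread across the deposit and only 10% variation, that seems unlikely.

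Finally, the pulse atomises the molecule alongside wax and silver. The particles cover roughly 0.5% of the surface, so they hardly shield it, but they provide many sites where breakdown can start. Could they merely brighten the apple's own phosphorus or add an overlapping impurity line? That contribution would need to be about 1,500 counts, and it would also appear on the solvent-only pieces with particles. Subtracting each condition's own blank removes it.

I would quote an enhancement factor of about 4, from 2,000 divided by 500. Combining two independent 10% variations gives about 14%, or 4.0 ± 0.6. I would describe this as the enhancement of the net 213.62 nm phosphorus signal at this loading and pulse energy, since any improvement in detection limit also depends on blank noise.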